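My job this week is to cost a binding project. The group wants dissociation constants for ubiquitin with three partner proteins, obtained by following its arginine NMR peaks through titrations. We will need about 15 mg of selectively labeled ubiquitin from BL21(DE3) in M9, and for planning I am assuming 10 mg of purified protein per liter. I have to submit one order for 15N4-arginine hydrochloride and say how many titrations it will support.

I should budget for 80–120 mg/L of labeled arginine, and price the order at the top of that range. Everything downstream rests on this. The dissociation constants come from peak positions, and I can't follow peaks that are barely above the noise before any partner is added.

A quote based on 30 mg/L would look attractive. However, ubiquitin made in this strain in M9 takes up little label at doses up to about 40 mg/L. Incorporation rises sharply beyond that, and is high, though not total, in the range I've chosen. The cheap order would buy a weak sample and probably a second order.

For 15 mg of protein I need 1.5 L. At 120 mg/L that is 180 mg of free arginine, and multiplying by 1.2 gives 216 mg of hydrochloride.

I also need a pilot, because what one lab sees here is not always what another sees. Two 10 mL cultures at each of 0, 40, 80 and 120 mg/L add about 6 mg of the salt. They will get the same treatment as the main batch, with arginine at an OD600 of 0.6, 1 mM IPTG after 30 minutes, and three hours of expression.

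I'll have the arginine-containing peptides analyzed by mass spectrometry alongside the zero-dose control. With unlabeled ammonium in the medium, each labeled arginine adds 4 Da, and the heavy share of the combined signal gives the incorporation. We will use the lowest dose that labels adequately. If even 120 mg/L disappoints, I'll try more label, split feeding or an auxotroph before growing the batch.

Should the budget be cut, my first proposal will be less culture at the same concentration. At 5 mg of protein per titration, each 500 mL supports one partner, so I would drop a partner.

I'm requesting 250 mg of the hydrochloride for three titrations, with the large culture scheduled after the pilot.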